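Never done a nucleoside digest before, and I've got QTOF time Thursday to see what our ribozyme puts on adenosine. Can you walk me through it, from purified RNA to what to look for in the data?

Digest the RNA completely to nucleosides, run it on C18 in positive mode, and look for a peak missing from an unreacted control. If you can, isolate the substrate from the ribozyme first. Remove leftover cofactor, precipitate from ammonium acetate and redissolve in water, since EDTA inhibits the enzymes.

Take 100 to 200 pmol of RNA in 25 µL of 20 mM ammonium acetate, pH 5.3, with 0.1 mM zinc chloride. Add about 0.5 U of nuclease P1 (unit definitions vary, so check your supplier's protocol) and incubate for two hours at 37 °C. Add 3 µL of fresh 1 M ammonium bicarbonate, 0.01 U of snake venom phosphodiesterase and 1 U of alkaline phosphatase, and give it two more hours. Process the control and an enzyme-only blank alongside. NEB's Nucleoside Digestion Mix is an easier, one-step alternative.

Remove the enzymes with a rinsed 10 kDa spin filter and inject about 10 pmol. Use water and acetonitrile with 0.1% formic acid, at 0.2 mL/min on a 2.1 mm column that tolerates fully aqueous conditions. Hold at 0% acetonitrile for three minutes, ramp to 40% over twenty, then wash at 90%. Scan m/z 100 to 1000, with MS/MS at roughly 15 and 35 eV.

Find adenosine first, at m/z 268.104, fragmenting to 136.062. Your product will probably show the same ribose loss of 132.042, and its mass difference from adenosine usually gives the added formula, such as 14.016 for methyl. A shifted base fragment puts the group on adenine, whereas an unshifted one with a larger neutral loss suggests ribose. Assigning the atom takes co-injection with a standard.

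If nothing appears, check near the solvent front, where small N1 adducts elute, and search for undigested dinucleotides. N3 adducts can ring-open with water and then lose a formyl group during workup, so extract the ions 18.011 above and 9.984 below the expected adduct too, even if there's no new UV peak. N1 adducts rearrange to N6 in warm alkali without changing mass, so freeze the digests promptly. Try a practice digest before Thursday, checking for four main peaks by HPLC-UV.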